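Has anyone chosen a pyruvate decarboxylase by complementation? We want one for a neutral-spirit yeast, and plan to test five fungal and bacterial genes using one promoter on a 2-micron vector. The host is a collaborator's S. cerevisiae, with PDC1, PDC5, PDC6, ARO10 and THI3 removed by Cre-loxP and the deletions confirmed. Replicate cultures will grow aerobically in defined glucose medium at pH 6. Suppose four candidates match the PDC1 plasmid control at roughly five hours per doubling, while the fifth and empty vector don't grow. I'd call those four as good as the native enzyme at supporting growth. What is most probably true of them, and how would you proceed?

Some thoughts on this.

The empty vector fails, as I expect for yeast without pyruvate decarboxylase on glucose, so the four rescuing genes very likely supply real activity. Suppressor mutations would hardly explain reproducible, gene-dependent growth. But five hours is slow. Healthy yeast in defined glucose medium doubles in roughly two, so even the PDC1 control is being held back, and five different enzymes landing on one rate suggests a shared limit.

What could the cells be doing to produce that? They might accumulate acetaldehyde or acidify the medium, though both should matter less in dilute cultures. They also set their own gene dosage, in effect: 2-micron copy number varies between cells, and growth on glucose selects those carrying enough. A weak enzyme at high copy could therefore match a strong one at low copy, despite the common promoter.

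That would hide differences, but doesn't by itself explain the slow control, so I look at the host. THI3 helps induce thiamine biosynthesis, and an overproduced decarboxylase ties up thiamine diphosphate that other enzymes need. Supplied thiamine may cover this, at least until the culture draws it down. Repeated Cre treatment can also recombine loxP scars left at different loci, producing rearrangements that deletion checks may miss. I can't identify the cause from these data, but either could cap growth regardless of enzyme quality.

Most probably, then, all four are functional but unequal, and some may fall short of Pdc1 in a yeast able to grow at full speed. I am confident that equivalence hasn't been shown, and less sure how large the differences are.

I would carry all four forward as single-copy integrations at the PDC1 locus, in a freshly made, scarless PDC deletion of the intended spirit strain with THI3 intact. I would choose on growth and fermentation there, once the matching PDC1 control grows about as fast as the unmodified parent.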